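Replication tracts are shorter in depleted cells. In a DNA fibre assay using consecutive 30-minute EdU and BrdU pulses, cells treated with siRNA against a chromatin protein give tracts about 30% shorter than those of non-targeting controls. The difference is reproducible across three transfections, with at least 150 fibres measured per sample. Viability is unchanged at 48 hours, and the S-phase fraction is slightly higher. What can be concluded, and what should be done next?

The depleted cells make less DNA per fork during the pulses, most likely because forks move more slowly. Frequent stalling would also shorten tracts, and you cannot yet say that the protein acts directly at forks. The higher S-phase fraction fits a longer S phase, while unchanged viability does not exclude mild replication stress.

First confirm specificity with a western blot, a second independent siRNA and, ideally, rescue with an siRNA-resistant construct. Score fibres blind and run statistics on the three replicate medians, since pooling fibres overstates significance.

Then distinguish three explanations, starting with your existing images:

- Uniform slowing should shorten both tracts while leaving sister forks symmetrical. Measure the second tract of ongoing, two-colour forks, since origins firing during the first pulse give artificially short first tracts.
- Stalling should produce asymmetric sister forks, more scattered BrdU to EdU ratios and more tracts carrying only the first label. Follow up with phospho-CHK1, phospho-RPA and gamma-H2AX, using 2 mM hydroxyurea for two hours as a positive control.
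- Excess origin firing can slow forks through competition for nucleotides. Look for more initiation events and shorter inter-origin distances, preferably by combing.

Slow forks also trigger dormant origins, so origin spacing alone cannot establish which came first. The most informative next experiment is to repeat the assay after a few hours with a CDC7 inhibitor, such as 10 µM XL413, treating controls alongside. If the gap closes, excess firing is the likely cause. If it persists, a fork progression defect is more likely. Rescue by added nucleosides would point to nucleotide supply.

If the defect is at forks, use iPOND or EdU proximity ligation with a thymidine chase to ask whether the protein travels with them. If it does not, check histone supply and transcription conflicts. A degron is the best fallback, because slowing within hours of depletion is much stronger evidence for a direct role.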